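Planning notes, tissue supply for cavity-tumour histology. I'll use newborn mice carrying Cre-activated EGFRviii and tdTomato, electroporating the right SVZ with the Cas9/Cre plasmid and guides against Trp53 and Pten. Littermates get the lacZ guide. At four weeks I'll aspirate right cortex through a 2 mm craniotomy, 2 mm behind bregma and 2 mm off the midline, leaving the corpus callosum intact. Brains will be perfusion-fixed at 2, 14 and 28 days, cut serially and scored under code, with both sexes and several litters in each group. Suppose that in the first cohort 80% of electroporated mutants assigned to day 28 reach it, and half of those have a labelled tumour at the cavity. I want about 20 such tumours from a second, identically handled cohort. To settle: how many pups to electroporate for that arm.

Your estimate carries a yield from one cohort to the next, so the first thing to check is whether the denominators match. If the 80% counted only animals that had already survived to surgery, losses after electroporation and before weaning would be missing, and a 10% early loss would mean about 11% more pups. As you state it, though, the figure covers electroporated mutants assigned to day 28, and the tumour fraction is among those reaching it. With pups assigned at electroporation, the two fractions multiply directly.

Survivors could also be a selected group, since animals with the fastest tumours may reach a humane endpoint early. That would matter if you were estimating tumour incidence in all animals. For tissue supply it cancels, because the second cohort passes through the same selection, and you are counting the same thing: a labelled tumour at the cavity in a day 28 brain.

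What will not cancel is chance, including differences in electroporation success between litters. Several litters will soften that, but the yield is still an estimate from one cohort. This calls for a modest margin, with no reason to expect a systematic shortfall under identical handling.

The expected yield is 0.8 × 0.5 = 0.4 tumours per pup, so electroporate 50 pups of the right genotype with the Trp53 and Pten guides for the day 28 arm. That should give about 40 survivors and 20 tumours, with roughly 17 to 23 in two cohorts out of three. If 20 is a firm minimum, use about 60, which raises the chance of reaching it from roughly 55% to nearly 90%, assuming the 40% yield holds. The lacZ littermates and the day 2 and day 14 animals are additional.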